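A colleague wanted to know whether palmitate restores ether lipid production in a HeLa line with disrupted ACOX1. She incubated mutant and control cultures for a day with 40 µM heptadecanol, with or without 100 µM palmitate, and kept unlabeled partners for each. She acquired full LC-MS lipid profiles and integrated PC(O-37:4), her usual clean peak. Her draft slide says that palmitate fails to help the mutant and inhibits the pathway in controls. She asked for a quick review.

Neither conclusion follows from that peak. With palmitate present, ether PC labeling can stay flat in a beta-oxidation mutant whose ether PE labeling has almost fully recovered. It also drops substantially in normal cells while PE barely declines.

She should reopen the files and integrate PE(O-39:7). Dividing its area by the PE(14:0/14:0) standard area, multiplying by the standard amount and dividing by mg protein gives abundance. Subtracting the unlabeled partner gives synthesis. Rescue means that this value rises in the mutant with palmitate, and its extent should be judged against controls both with and without the supplement. Other labeled ether PE species should agree.

The PC result belongs in its own panel, since merging it with PE would mute the recovery and lower the control value.

Before claiming inhibition, she should inspect palmitoyl diacyl PC. An increase alongside losses in other PC species would suggest a reshuffled PC pool. That explanation remains unproven, and the pattern has narrow support, so her revised slide should show both classes.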